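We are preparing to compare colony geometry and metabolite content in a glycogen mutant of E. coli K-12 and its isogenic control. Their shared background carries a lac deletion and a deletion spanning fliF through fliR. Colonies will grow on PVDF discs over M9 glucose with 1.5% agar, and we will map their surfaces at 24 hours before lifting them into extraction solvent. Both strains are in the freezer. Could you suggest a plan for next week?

You can start with the two strains you have. The thing I check in filter experiments is whether the bacteria can swim, because movement on the disc distorts colonies even over hard agar. A swimming parent would call for a *fliC* deletion first. Your *fliF* to *fliR* deletion removes essential parts of the flagellar base and export machinery, so these cells already cannot assemble a flagellum.

Start independent LB cultures on Monday. Five hours later, dilute them about 1:5,000 in M9 plus 0.5% glucose, then shake for 16–22 hours at 37°C, maintaining OD600 below 0.6 by dilution.

On Tuesday, deposit well-separated single cells on sterile 0.45 µm discs, and move these promptly, cells uppermost, onto plates of equal volume at 37°C. Space the start times to suit your imaging speed.

On Wednesday, map each colony as it reaches 24 hours and extract it immediately. Review the outlines as you normally would, take radial means, and compare the strains' heights, diameters and slopes across replicate cultures.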